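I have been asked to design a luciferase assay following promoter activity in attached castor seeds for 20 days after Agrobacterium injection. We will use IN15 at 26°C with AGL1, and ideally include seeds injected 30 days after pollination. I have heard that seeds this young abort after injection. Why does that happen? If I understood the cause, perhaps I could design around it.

The cause is unknown. The dividing endosperm might be vulnerable, or the puncture, the fluid or the bacterial dose might be too much for a young seed. What I can count on is the loss: injection at 20–30 days aborts nearly all of them within 20 days, and reading light instead of oil gives me no reason to expect better. Young seeds could serve for an assay of a few days if they express the reporter, but mine runs longer.

To see what I might change, I will compare full injection, medium alone and no injection at both 30 and 40 days, scoring abortion for 20 days. Losses among untouched fruits would mean fixing the growing conditions. Otherwise, I would try less volume if medium alone does harm, or a lower density if only bacteria do. Neither is a guaranteed rescue.

Meanwhile, I will build the main assay on 40-day seeds, budget for 60% loss, and sample at 5, 10 and 20 days with empty-vector controls of the same ages.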